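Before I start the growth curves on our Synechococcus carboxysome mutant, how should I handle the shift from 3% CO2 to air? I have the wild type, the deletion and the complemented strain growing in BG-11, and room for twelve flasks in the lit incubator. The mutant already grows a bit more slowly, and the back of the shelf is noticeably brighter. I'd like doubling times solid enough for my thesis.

I'd grow everything to exponential phase in 3% CO2, wash, and split each culture between CO2 and air. Three strains, two conditions and two independent cultures fill your twelve places, and three runs give six replicates each. If the whole incubator shares one atmosphere, run four flasks per strain and alternate conditions between runs, doing each at least twice.

1. Map the light first. Use a PAR meter and diffuser to get positions within about 10%, at perhaps 50 to 80 µmol photons per square metre per second and 30 °C for PCC 7942. Put one complete set at the back and one at the front, randomising within each.

2. Keep precultures in high CO2, since air selects for suppressors. Confirm full segregation by PCR, dilute twice to keep them exponential, and start the mutant earlier so that all are ready together.

3. Harvest at an OD730 of 0.3 to 0.5, spinning at 3,000 to 4,000 g for ten minutes at room temperature. Wash twice in air-equilibrated BG-11 without added carbonate or bicarbonate, because carried-over carbon delays the phenotype. Buffer both conditions with 20 mM HEPES at pH 8.

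4. Inoculate at 0.05, using 50 mL in identical 250 mL flasks with breathable closures, shaking at about 150 rpm. Omit antibiotics if the constructs are integrated, and give any inducer to all strains.

5. Read three times daily for three or four days, following the air cultures for a week. Weigh the flasks to correct for evaporation.

6. Fit ln(OD) against time over at least five exponential points, excluding acclimation, and divide ln 2 by the slope. Treat each flask as one replicate, and compare growth rates with run and shelf position as blocks.

The mutant may double once in air and stop, which you should report as no sustained growth. If it takes off late, recheck its genotype and restreak it in air to test for suppressors.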